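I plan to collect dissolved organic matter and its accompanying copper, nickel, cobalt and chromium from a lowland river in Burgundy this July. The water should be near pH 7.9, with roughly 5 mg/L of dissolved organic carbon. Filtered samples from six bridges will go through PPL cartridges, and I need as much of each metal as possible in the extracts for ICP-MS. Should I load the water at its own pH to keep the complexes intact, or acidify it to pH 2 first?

Acidify it. In temperate river water like yours, loading at pH 2 gives about twice the copper and nickel, four times the cobalt and tens of times the chromium. Protecting the complexes by leaving the pH alone would cost you much of the metal you want.

You will also collect about four times the organic carbon. The metal gain probably comes in part from protonated ligands sticking better to the sorbent and carrying their metals with them, although bulk carbon cannot account for the size of the chromium gain.

1. Filter the water at 0.7 µm. Set aside some from one representative bridge, and bring the rest to pH 2 with trace-metal-grade HCl.
2. Load 500 mL on each conditioned 200 mg PPL cartridge, and elute with about 1 mL of methanol.
3. Begin with the representative water, extracting replicates at both pH 2 and its natural pH.
4. Run blanks at each pH and subtract them from the matching samples, since chromium blanks can be substantial. Compare the corrected yields element by element.
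5. Plan your ICP-MS dilutions around partial recovery. Even with acid, expect about a third of the carbon and a tenth or less of the total copper and cobalt.
6. If you want to discuss organic binding, also extract acidified organic-free water and acidified river water, each with and without inorganic metal spikes. A spike retained from organic-free water means that PPL captures inorganic metal. A spike retained only from river water suggests that binding can form after acidification.

A larger yield does not show that the river's original complexes survived, as acid might also release metal from colloids or change chromium speciation. Your aim is quantity, so load the six samples at pH 2 and report the results as metal extractable by PPL at pH 2.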